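## Endoglin knockdown depends on serum and timing

When testing whether endothelial cells need Endoglin for shear-induced SMAD1/5 signaling, people usually starve the cells, apply brief flow and expect knockdown to reduce phosphorylated SMAD1/5 (pSMAD1/5). That holds after 30 minutes in 0.2% serum. In 20% serum, however, knockdown has no detectable effect at 30 minutes, although this doesn't exclude a small effect or residual Endoglin being sufficient.

After 24 hours of shear in 20% serum, knockdown markedly raises pSMAD1/5. Under high shear, it also raises ID3, EDN1 and SLUG transcripts. Whether the rise requires flow adaptation or just longer Endoglin depletion isn't established.

The late signal depends on ligand, since the BMP9/10 trap ALK1-Fc effectively abolishes it at 50 ng/mL. One unproven explanation for the serum difference is that Endoglin helps capture scarce BMP9/10 and becomes dispensable once ligand saturates ALK1. Its late inhibitory effect may come from shielding ligand from the type II receptor.

The pSMAD1/5 pattern holds in siRNA-treated human umbilical vein endothelial cells in fetal calf serum, under laminar shear of 1 and 30 dyn/cm². It isn't established for complete knockout, pulsatile or oscillatory flow, or intact vessels.

## Shear in full medium and sample twice

Make full medium, with 20% serum and 50 µg/mL endothelial cell growth supplement, your main condition, because low serum alone shows a requirement that isn't detectable in full medium. Sample at both 30 minutes and 24 hours, because the early sample misses the rise. For long runs at 30 dyn/cm², ramp up over 2.5 hours first. Brief flow in 0.2% serum remains right for studying acute responses in starved cells.

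## Separate BMP9 dose from starvation and flow

Estimate your BMP9 supply from the serum fraction. Typical serum values of 0.5–15 ng/mL give 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, against an ALK1 EC50 of about 50 pg/mL. Your serum may differ, so check by adding ligand.

Compare knockdown and scrambled-control cells after 30 minutes of shear in 0.2% serum, 20% serum, and 0.2% serum plus about 1 ng/mL BMP9. Also run both siRNA groups for 24 hours in 20% serum, sheared and static. Call the late rise flow-dependent only if it is greater under shear.

If added BMP9 erases the acute knockdown deficit, control ligand dose in later experiments. If only 20% serum erases it, keep using full medium. Conclude that your cells need Endoglin for the acute response regardless of medium only if the deficit persists in all three conditions.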